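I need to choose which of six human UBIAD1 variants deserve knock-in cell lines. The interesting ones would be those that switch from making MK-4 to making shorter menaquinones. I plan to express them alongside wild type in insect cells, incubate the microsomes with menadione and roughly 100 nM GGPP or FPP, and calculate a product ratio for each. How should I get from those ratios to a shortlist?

A donor ratio reflects the buffer as well as the protein. With wild-type UBIAD1 in these microsomes, adding MgCl₂ drives GGPP's product down and FPP's product up, as far as 30 mM. If I simply used the customary supplement, even my reference would lean toward the shorter donor, and a weak variant's MK-4 might drop below detection and mimic a switch.

So the magnesium curves come before the shortlist. I will begin GGPP with none added and assay both donors separately at 0, 0.1, 1, 10 and 30 mM, including the variants because they may respond differently. Wherever activity moves, NaCl at equal ionic strength will tell me whether the effect is specific to magnesium.

Findings are not uniform across labs. Yeast-expressed, purified enzyme at 10 µM GGPP is helped by magnesium and likes a lower pH, so I will also try my membranes at pH 7.0 and 8.5.

I will record the magnesium with every ratio, and give priority to variants that depart from wild type both in a shared buffer and at each donor's optimum.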